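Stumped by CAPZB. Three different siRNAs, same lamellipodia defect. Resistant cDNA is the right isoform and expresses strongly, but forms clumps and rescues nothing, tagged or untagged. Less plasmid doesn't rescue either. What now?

My best bet is that CAPZB is short of its partner. Capping protein is an obligate heterodimer, and depleting beta also destabilises alpha, so strongly expressed beta alone may aggregate. Co-express CAPZA1 or CAPZA2 at about 1:1, leaving beta untagged, and include an alpha-only control.

Blot for alpha and beta in soluble and pellet fractions. Low alpha with insoluble beta would support this, while restored soluble dimer and leading-edge staining would show the fix is working.

If clumps persist, sequence the whole insert for a folding mutation, then make a low-expressing stable line before knockdown. Less plasmid often just means fewer transfected cells, each still overloaded.

Three concordant siRNAs make off-target effects unlikely. If rescue still fails, CRISPR disruption or a CAPZA1/CAPZA2 double knockdown would provide independent support.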